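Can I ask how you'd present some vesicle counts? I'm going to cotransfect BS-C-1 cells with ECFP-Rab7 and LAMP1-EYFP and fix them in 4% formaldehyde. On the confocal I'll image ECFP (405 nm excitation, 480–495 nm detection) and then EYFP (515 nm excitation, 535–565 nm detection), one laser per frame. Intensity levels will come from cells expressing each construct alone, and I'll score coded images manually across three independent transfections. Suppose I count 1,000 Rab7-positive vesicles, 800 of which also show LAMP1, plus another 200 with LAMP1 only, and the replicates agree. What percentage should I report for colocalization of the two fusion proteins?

I'll trace the signal from the proteins to the tally. Rab7 sits on the cytosolic face of late endosomes and lysosomes, and LAMP1 spans their membranes, so substantial overlap is reasonable. Some Rab7 stays in the cytosol and some LAMP1 travels through other compartments, but neither upsets a count of labelled vesicles. I wonder briefly whether acidity could hide EYFP. A C-terminal tag on LAMP1 faces the cytosol, though, and fixation collapses the pH gradient, so I expect little loss there. Fixation also stops vesicles moving between frames.

Next I follow the light. ECFP has an emission tail reaching 535–565 nm, which could make a Rab7-only vesicle look double-labelled. For that to matter, ECFP would have to be appreciably excited while the yellow channel is recorded. Only the 515 nm laser is on then, and ECFP absorbs almost nothing at that wavelength. In the other direction, EYFP is poorly excited at 405 nm and emits very little at 480–495 nm. The cells expressing each construct alone also set the thresholds against any residual leakage, so I see no reason to correct the counts.

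That leaves the denominator. There are 800 vesicles with both labels, 200 with Rab7 only and 200 with LAMP1 only. This gives 1,000 positive for each protein and 1,200 distinct vesicles altogether.

I would report that 80% of ECFP-Rab7-positive vesicles also carried LAMP1-EYFP (800/1,000), and that 80% of LAMP1-EYFP-positive vesicles also carried ECFP-Rab7 (800/1,000). If you want one figure for all labelled vesicles, 67% carried both (800/1,200). Either is correct with its denominator stated. I would lead with the two 80% values, give the three raw counts and the spread across transfections, and describe the result as vesicle-level colocalization of the expressed fusion proteins at confocal resolution.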